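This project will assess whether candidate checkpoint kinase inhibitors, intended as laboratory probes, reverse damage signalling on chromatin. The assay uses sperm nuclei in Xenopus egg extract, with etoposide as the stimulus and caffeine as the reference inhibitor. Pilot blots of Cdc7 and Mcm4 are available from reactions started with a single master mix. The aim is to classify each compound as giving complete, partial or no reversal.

A quick classification would label a fully effective inhibitor as partial because it failed to restore Cdc7. Etoposide in the starting mix traps topoisomerase II while sperm chromatin decondenses, restricting nuclear growth and Cdc7 binding by a route that checkpoint inhibition cannot reverse. It also inflates the Mcm4 response, since checkpoint-recruited PP1 phosphatase probably prevails only after the usual Cdc7 surplus is lost.

**Timing.** The principal safeguard will be to withhold etoposide or vehicle until about 30 minutes after sperm addition at 23 °C. Microscopy will confirm nuclear formation and set the interval for each batch, as replication begins shortly afterwards.

**Validation.** Because the evidence is qualitative and laboratories disagree, we will cross dosing at 0, 15 and 30 minutes with the presence or absence of 5 mM caffeine. Chromatin will be collected 40, 60 and 90 minutes after sperm addition. We will measure nuclear size, topoisomerase II, Cdc7, Mcm4 and PP1, and separately confirm signalling after delayed dosing.

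**Scoring.** Each Mcm4 band will be divided into two boxes of equal height, giving percentage hyperphosphorylation as 100 × upper / (upper + lower). Rescue will be assessed per readout. Restored Mcm4 with persistently low Cdc7 will be reported as two effects, only the former involving the checkpoint. Rescue will not be taken to show sufficiency.

**Classification.** Delayed etoposide may leave no Mcm4 decrease to reverse. Compounds will therefore be compared with caffeine in 100 µM aphidicolin plus approximately 0.75 µM PHA-767491, titrated to inhibit Cdc7 only partly. This should remove nearly all the shift while sparing assembly.

**Mechanism.** We will follow dephosphorylation for three minutes after adding 50 µM PHA-767491 at 60 minutes, with and without etoposide. PP1 dependence will be tested with 1.2 µM inhibitor-2, which is expected to recover the shift under etoposide while DNA synthesis stays inhibited.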